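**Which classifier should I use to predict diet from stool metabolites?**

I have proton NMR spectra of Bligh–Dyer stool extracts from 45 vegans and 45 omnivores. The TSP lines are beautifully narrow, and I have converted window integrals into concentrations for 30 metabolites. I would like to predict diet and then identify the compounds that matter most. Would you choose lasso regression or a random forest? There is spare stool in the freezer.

Most people would normalize and cross-validate both, but either model could learn spectral background. These extracts can retain broad, sample-dependent signal at 1–5 ppm that inflates integrals despite narrow TSP and survives normalization.

Overlay equally scaled spectra first. If baselines fan apart, remeasure fecal water passed through well-rinsed 3 kDa filters. Alternatively, subtract from each point the minimum within ±175 Hz, then re-zero on a signal-free region. Tune that width against ultrafiltered aliquots from both diets and use one value throughout. Reintegrate away from water before modeling. Accuracy is unproven, so check leading compounds by standard addition.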